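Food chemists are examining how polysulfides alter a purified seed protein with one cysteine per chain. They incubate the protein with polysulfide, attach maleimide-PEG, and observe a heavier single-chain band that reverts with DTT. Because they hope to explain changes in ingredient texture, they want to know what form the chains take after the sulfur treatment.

Two routes could produce this band. A separate chain carrying extra sulfur can accept removable PEG, or sulfur-bridged chains can separate during labeling and accept it. The endpoints match, so the band fits anything from no crosslinking to complete crosslinking.

It follows that the starting form must be measured without label. Run an untagged, unboiled portion alongside on non-reducing SDS-PAGE. Since staining roughly tracks protein mass, dimer/(dimer + monomer) intensity there estimates the share of linked chains. Evidence for cleavage comes from one repressor, so check whether labeling diminishes any dimer here.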